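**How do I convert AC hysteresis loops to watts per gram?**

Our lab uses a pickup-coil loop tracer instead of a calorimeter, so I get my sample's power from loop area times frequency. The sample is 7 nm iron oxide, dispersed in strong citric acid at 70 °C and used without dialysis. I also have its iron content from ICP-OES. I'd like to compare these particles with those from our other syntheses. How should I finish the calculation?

**Best answer:** Get the magnetic oxide mass from the fluid itself. Freeze an aliquot in a DC magnetometer, sweep to about 5 T, remove the water and holder background, and take the high-field line's zero-field intercept, m₀. Concentration is m₀/(σ × aliquot volume), with specific magnetization σ around 50 A·m²/kg for your cores. Divide your loop power by concentration times sample volume.

Hot citric acid often leaves around half the iron dissolved or in ultrasmall fragments. ICP counts these, although they add almost no loop area. That share varies, so cross-check against ICP for each synthesis.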